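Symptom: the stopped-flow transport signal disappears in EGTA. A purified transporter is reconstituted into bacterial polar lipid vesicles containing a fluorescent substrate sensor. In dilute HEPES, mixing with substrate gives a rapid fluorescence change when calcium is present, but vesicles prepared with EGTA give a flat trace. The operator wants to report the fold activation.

A vesicle signal depends on the membrane as well as the transporter. In low salt, anionic vesicles stripped of divalent cations can lose transport activity, so calcium can mimic an activator. Remake them with magnesium, and keep about 1.5 mM free Mg²⁺ in both syringes, with and without calcium, allowing for EGTA binding. Run a construct lacking the calcium-binding domain as well. If it responds similarly, that domain is not the cause. Destabilisation is the likely but unproven mechanism, which you can check by measuring dye leakage.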